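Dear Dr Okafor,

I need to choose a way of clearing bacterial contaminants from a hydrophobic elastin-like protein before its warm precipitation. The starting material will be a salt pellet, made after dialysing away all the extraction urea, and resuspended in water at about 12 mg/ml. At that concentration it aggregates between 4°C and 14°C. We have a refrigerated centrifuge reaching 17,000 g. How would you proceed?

Dear Lena,

Leftover denaturant would be the obvious concern, but your dialysis deals with that.

The awkward part is that refrigeration only just brings your product to the soluble end of its transition. Anything in that position may carry invisible early aggregates, and prolonged spinning probably drags down progressively more of them. A customary half-hour clarification could thus sacrifice about a third of your protein, judging from limited evidence, while avoiding cold water altogether would mean abandoning a workable method.

Most of the protein can stay in the supernatant if you are quick. Resuspend at about 7.5 ml of cold water per gram of pellet, and start with 2 minutes at 4°C and 17,000 g, anticipating roughly 80% recovery. Run both fractions on a gel, and lengthen the spin only if contaminants persist. Don't put urea back to protect the yield, because 4 M can keep the protein dissolved when you warm it.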